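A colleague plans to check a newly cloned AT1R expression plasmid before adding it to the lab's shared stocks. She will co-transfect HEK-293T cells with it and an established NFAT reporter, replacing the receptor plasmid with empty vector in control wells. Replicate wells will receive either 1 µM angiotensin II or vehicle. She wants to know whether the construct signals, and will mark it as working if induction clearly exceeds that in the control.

The plan is sound. Transient co-transfection becomes misleading when it is used to predict the sensitivity of a future stable sensor. In HEK-293T cells with AT1R and a transcriptional reporter, the concentration needed for a half-maximal response is over a hundredfold higher in co-transfected cells than in a selected pool with the receptor integrated. Anyone deciding whether such a sensor needs an amplifier to reach physiological hormone levels should make the pool first.

Her question, however, is only whether the plasmid produces a receptor that signals at a micromolar dose. Transient cells respond at that concentration, and no estimate of sensitivity enters into the answer. Spending about ten days on antibiotic selection would delay a result she can get directly.

Her controls suit the purpose. Vehicle wells show the reporter's background, while empty-vector wells show any response to angiotensin II that doesn't depend on the new plasmid. Clear induction above the receptor-free control settles the matter. She should run the assay as written and, on seeing that induction, record the plasmid as functional at 1 µM.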